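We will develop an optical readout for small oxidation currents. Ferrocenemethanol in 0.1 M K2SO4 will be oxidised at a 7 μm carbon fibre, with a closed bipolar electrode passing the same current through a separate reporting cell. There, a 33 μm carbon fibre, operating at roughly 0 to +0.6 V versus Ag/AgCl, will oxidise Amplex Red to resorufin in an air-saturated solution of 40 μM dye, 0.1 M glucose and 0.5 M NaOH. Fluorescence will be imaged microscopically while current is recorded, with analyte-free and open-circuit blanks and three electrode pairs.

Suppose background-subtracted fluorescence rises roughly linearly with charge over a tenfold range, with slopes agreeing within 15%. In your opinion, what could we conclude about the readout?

Following the charge from ferrocenemethanol, the first thing to check is its direction. The two ends of a bipolar electrode carry opposite reactions, so the fibres cannot both oxidise if they are simply wired to each other. The reporting fibre must be the anode of its own cell in the series circuit. Your stated potential and a signal rising with charge would be consistent with that arrangement, so I take it to be what you have.

At that fibre, glucose could take some current, since it outnumbers the dye 2,500 to one. The dye can supply roughly 250 pA at a disc of this size, so even slow glucose oxidation could matter. However, glucose oxidises very sluggishly on bare carbon at these potentials, and efficient alkaline oxidation normally needs a catalyst such as copper, nickel or gold. Enediols formed as the solution ages may take a share, but a constant share only lowers the slope. To spoil the readout, that share would have to vary substantially with current or between electrodes, which your linearity and 15% agreement argue against.

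Once formed, resorufin can diffuse away, bleach or be reduced by alkaline glucose, while air can generate some without any current. Your blanks account for that background. With fixed timing and illumination, the losses remove a roughly constant fraction and are absorbed into the calibration.

You could reasonably conclude that the readout works as a proportional optical measure of oxidation charge over the tested tenfold range, reproducible to about 15% across electrode pairs. Glucose oxidation is unlikely to change that conclusion. The slope is an empirical calibration for that solution, timing and imaging arrangement, and it neither requires nor demonstrates that every electron goes into making resorufin.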